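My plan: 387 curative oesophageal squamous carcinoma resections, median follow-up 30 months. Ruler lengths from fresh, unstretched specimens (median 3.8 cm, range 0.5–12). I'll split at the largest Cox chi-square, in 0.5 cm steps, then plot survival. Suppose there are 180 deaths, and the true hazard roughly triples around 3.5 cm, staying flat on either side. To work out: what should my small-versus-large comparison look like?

The true step lies on my search grid and near the median, so both groups will be well populated. With 180 deaths, the standard error of the log hazard ratio is roughly 0.17, against an effect of ln 3 = 1.10. That gives a chi-square of roughly 40–50.

Would another criterion group the patients differently? It could if risk rose gradually or the signal were weak. Here, moving the cut away from 3.5 cm mixes patients whose hazards differ threefold, so any sensible criterion should choose the same point or occasionally its neighbour. Picking the maximum makes the nominal P value optimistic, but barely inflates an effect this strong.

I should get a split at about 3.5 cm, with roughly 170 small and 220 large tumours. The curves should separate early and stay apart, with survival at around 30 months of very roughly 70–75% versus 40%. **Large tumours should show a hazard ratio near 3, with a rough 95% interval of 2.1–4.2 and P below 0.001.**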